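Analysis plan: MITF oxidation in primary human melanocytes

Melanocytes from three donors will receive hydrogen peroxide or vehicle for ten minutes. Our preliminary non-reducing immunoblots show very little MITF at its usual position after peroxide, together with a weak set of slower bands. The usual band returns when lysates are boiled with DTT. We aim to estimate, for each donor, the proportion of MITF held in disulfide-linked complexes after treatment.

The estimate will come from diagonal gels, in which proteins are separated before they are reduced. Monomer loss could greatly overstate complex formation, because most MITF can remain at monomer size while escaping the antibody. Recovery in reduced lysate cannot distinguish released complexes from unmasked monomer, and band ratios within a non-reducing lane omit whatever is hidden.

1. We will block free thiols with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. Vehicle and peroxide lysates, mixed with ladder to trace the diagonal, will be run slowly in duplicate non-reducing lanes.
3. One lane of each will be blotted directly to obtain the monomer loss, L = 1 − (treated monomer/vehicle monomer).
4. The remaining lanes will be excised and incubated in 500 mM DTT at 65 °C for 15 minutes. We will titrate DTT to confirm that recovery has plateaued. This step deserves the most care, since MITF needs roughly 250–500 mM to become detectable again.
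5. Each strip will be laid across a second gel, overlaid with reducing buffer, run and blotted.
6. We will quantify the monomer spot on the diagonal, D, and the summed spots at that height originating from larger species, C. Longer exposures will be used only where signals are unsaturated and can be placed on a common scale.
7. For each donor, we will report C/(C + D) as the complex fraction. L minus this fraction will roughly estimate hidden monomer, assuming vehicle-treated MITF is fully detectable monomer.

A valid run requires unchanged total MITF in reduced lysates and peroxiredoxin 1 dimer dropping below the diagonal. Reduced samples prepared with and without NEM will reveal any interference with antibody binding.

The values will be semiquantitative because large complexes may enter gels poorly. Masking is inferred from qualitative evidence, and the responsible modification is unknown. If the diagonal gels fail, we will report reductant-reversible loss of monomer immunoreactivity and the appearance of larger species, without proportions.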